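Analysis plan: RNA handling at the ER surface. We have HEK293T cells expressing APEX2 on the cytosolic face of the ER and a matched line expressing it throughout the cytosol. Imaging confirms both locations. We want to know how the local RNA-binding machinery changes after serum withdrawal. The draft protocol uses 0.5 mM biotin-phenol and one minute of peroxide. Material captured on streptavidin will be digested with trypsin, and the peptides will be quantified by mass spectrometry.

The labeling conditions depend on which molecule is being recovered. When APEX2 is used to tag RNA itself, the customary 0.5 mM probe limits yield, and 5 mM biotin-aniline is the better starting point. That problem comes from borrowing a protein recipe for RNA. Although our question concerns RNA biology, we will measure peptides from tagged proteins, which is the purpose the customary recipe was developed for. We will therefore follow the draft.

Cells will receive 0.5 mM biotin-phenol for 30 minutes at 37°C, followed by 1 mM hydrogen peroxide for one minute. We will quench with three washes containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox, then lyse the cells and capture the proteins. A streptavidin blot will confirm that labeling depends on peroxide.

Because the ER surface is open to the cytosol, we will calculate each protein's log ratio of ER to cytosolic signal within each serum condition. We will compare these ratios between fed and starved cultures across biological replicates, controlling the false discovery rate.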